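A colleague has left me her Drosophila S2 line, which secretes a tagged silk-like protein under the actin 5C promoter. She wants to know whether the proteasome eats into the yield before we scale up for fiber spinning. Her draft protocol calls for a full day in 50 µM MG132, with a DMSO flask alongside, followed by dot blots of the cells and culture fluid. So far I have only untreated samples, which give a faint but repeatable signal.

What would a weaker spot tell me? Very little, unless I knew what had happened to the message. Prolonged, strong MG132 treatment can lower a transgene's mRNA without its native promoter being involved. With secretion already draining the cells, that loss could swamp any rescue and leave severalfold less product in both samples. The evidence is sparse and concerns CMV in vertebrate cells, so I must check actin 5C myself.

I will split every harvest between protein and RNA. The RNA gets DNase, a control without reverse transcriptase, and qPCR against references shown to be steady at equal input. I will set 2^(−ΔΔCt) against the protein change in lysate, fluid and insoluble pellet.

I also want a gentler exposure. I will concentrate the fluid, scan 1–10 µM for 2–8 hours, and keep the lightest treatment that raises polyubiquitin while sparing viability and transcript.

If message and product still sink together, I will tell her that the question remains open and run a brief chase. Slower disappearance with both MG132 and epoxomicin would implicate the proteasome.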